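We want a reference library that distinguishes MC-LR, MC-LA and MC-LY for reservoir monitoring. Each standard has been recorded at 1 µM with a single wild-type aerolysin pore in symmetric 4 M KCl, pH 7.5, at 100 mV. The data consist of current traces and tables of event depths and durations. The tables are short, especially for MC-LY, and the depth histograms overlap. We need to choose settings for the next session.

Begin with a pore that alternates between waiting and holding a molecule. At concentration c, the mean wait is 1/(kc), where k is the capture constant. If the mean residence is τ, the completed event rate is

f = 1/[1/(kc) + τ].

The fraction of time occupied is therefore

P = fτ = kcτ/(1 + kcτ).

Adding analyte raises f proportionally only while kcτ is small. Aerolysin makes both k and τ large for microcystins, with residences reaching hundreds of milliseconds, so micromolar loading leaves little to gain.

The model also assumes that events stay unchanged. In excess, they instead acquire two levels and often fail to clear, possibly through sticking or entry of a second molecule. Counts can then fall while depths blur.

It follows that we should reduce both c and τ. Use about 50 nM MC-LR or MC-LA and at most 25 nM MC-LY. Record the whole library at 160 mV, where hydrophobic congeners leave sooner. These values are empirical and the overload thresholds are uncertain, so verify that blockades are single-level and return to baseline. Then gain counts by recording longer.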